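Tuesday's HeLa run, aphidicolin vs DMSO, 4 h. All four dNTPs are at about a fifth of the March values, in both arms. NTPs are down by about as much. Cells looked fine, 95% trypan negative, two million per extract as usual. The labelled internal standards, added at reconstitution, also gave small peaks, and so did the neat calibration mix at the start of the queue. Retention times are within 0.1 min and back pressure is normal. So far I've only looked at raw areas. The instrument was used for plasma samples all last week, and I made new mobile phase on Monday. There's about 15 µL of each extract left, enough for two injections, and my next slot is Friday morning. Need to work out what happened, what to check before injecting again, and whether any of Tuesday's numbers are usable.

My best bet is lost MS sensitivity, since the neat mix and internal standards fell too. Source fouling from the plasma is likeliest, then Monday's mobile phase, then changed settings or short injections.

Before Friday, I'll keep the extracts at −80 °C and work through these:

1. Calculate analyte/internal standard ratios. If the DMSO values match March and the calibrators read within about 15%, Tuesday's numbers are usable wherever peaks exceed the lowest passing calibrator with signal-to-noise of at least 10. dGTP is likeliest to fail.
2. Compare the method, tune settings and probe position with March, then run a neat standard.
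3. If it's still low, have the source and inlet cleaned, flush the lines and retest.
4. If that fails, remake the mobile phase with fresh solvent and additive. Stable retention doesn't exclude ion suppression.
5. If necessary, infuse tuning solution. Normal response points to the injector or LC path, while low response calls for service.

On Friday, I'll inject extracts only once the standard is near its March response and a blank is clean, starting with one DMSO sample in a low-volume insert and rerunning only what failed. Otherwise I'll rebook. If the control ratios are also low, I'll check the internal standard spike and extraction, since adding standards at reconstitution can't correct earlier losses.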